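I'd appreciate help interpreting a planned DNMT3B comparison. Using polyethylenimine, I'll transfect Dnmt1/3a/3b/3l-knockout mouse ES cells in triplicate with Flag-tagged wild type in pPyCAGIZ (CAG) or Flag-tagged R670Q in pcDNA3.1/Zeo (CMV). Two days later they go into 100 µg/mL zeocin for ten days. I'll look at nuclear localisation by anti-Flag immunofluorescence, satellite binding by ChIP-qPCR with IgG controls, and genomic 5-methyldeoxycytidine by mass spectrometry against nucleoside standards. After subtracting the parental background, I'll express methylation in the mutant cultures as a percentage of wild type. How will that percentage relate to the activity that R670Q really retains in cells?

Without DNMT1, methylation is diluted at each division, roughly every 12–18 hours, and must be replaced by DNMT3B. Twelve days allows roughly 15–25 divisions, so the initial transfection burst leaves almost no trace. The final signal reflects activity per molecule and the amount of enzyme present over the last few days.

That makes unequal expression the main risk, and here it is systematic. CAG remains strong in mouse ES cells, whereas CMV is weak and readily silenced. In addition, pPyCAGIZ links zeocin resistance to the insert through an IRES, so selection retains cells expressing wild type. In pcDNA3.1/Zeo, resistance has a separate SV40 promoter, so survivors need not express R670Q at all. A twofold dose difference would already confuse the interpretation, and a rough expectation here is severalfold to more than tenfold. A fully active mutant at one-tenth the dose could read as about 10% of wild type. Saturation of methylation could narrow that gap, but cannot compensate for cells expressing nothing.

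Parental subtraction and nucleoside standards do not correct for dose. Low expression would also reduce satellite ChIP recovery, falsely corroborating a defect, while the few Flag-positive cells could show normal nuclear localisation.

The percentage will therefore probably substantially underestimate the activity R670Q retains. The mutant should be recloned into pPyCAGIZ and compared with wild type in cultures matched for both protein level by immunoblot and the fraction of Flag-positive cells. Dividing the present result by average Flag signal would be unreliable, because methylation need not scale linearly with dose.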